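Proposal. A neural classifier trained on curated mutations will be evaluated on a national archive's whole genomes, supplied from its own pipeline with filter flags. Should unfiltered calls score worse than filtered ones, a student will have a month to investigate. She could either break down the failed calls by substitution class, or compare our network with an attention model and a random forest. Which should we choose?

Review. All three models would inherit the same flawed input. When a flaw repeats consistently, it probably resembles signal to any learner that relies on the affected features.

A recurrent false substitution from the archive's pipeline could therefore defeat them all. These architectures can all degrade on unfiltered calls, and three failures might persuade you that the noise is hopelessly diffuse.

Choose the breakdown. One context-specific artefact can carry roughly four-fifths of the loss, although the share needs measuring in each pipeline. Have her compare failed, passing and training spectra over 96 classes, matched by tumour type, and inspect the leading excesses for repeats. She should remove each candidate alone with the network fixed, then confirm the best in held-out tumours against removal of equally many other failed calls.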